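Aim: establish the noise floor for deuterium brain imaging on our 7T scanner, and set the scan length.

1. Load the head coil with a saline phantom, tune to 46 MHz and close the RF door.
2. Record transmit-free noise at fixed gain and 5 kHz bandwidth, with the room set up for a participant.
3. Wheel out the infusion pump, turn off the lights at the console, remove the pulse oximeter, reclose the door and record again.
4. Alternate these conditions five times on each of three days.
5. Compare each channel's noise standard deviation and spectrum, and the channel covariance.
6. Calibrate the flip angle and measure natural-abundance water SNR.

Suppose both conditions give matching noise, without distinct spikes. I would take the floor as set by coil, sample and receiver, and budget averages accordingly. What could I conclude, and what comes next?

Matching noise would show that the things you changed add little at 46 MHz. Whether the remainder is thermal depends on what stayed the same in both conditions.

The pump and oximeter physically leave the room, so their test is convincing. Reclosing the door restores the shielding, and alternating over three days guards against drift and a variable seal. Saline adds noise through its conductivity, but so does a head, so that is appropriate provided the loading is similar. Its deuterium produces no meaningful signal without excitation.

The lights are different. Turning them off at the console may only send a command to LED drivers or dimmers that remain powered and keep switching. Their wiring could then radiate into the room equally in both conditions. Such interference can be broad enough to look perfectly flat across a 5 kHz window, so the absence of spikes does not clear it. A room accepted for proton imaging near 300 MHz may also never have been checked at 46 MHz, where switching harmonics are often stronger. Channel covariance might offer a hint, but coil coupling and shared sample noise also create correlations, and a constant source would leave the two matrices matching.

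Your measured water SNR would still describe the room as it stands. The risk is accepting a removable noise source as fundamental. Because averaging time scales with noise variance, a standard deviation raised by 40% would roughly double the scan.

I would conclude only that the pump, oximeter and console setting make no detectable difference. Before fixing the scan length, add one condition with the lighting circuit isolated at the breaker, including any battery-backed drivers, and alternate it with normal power. If the noise falls, remedy that source and remeasure SNR. If it does not, your reading is much better supported and you can budget the averages. I am confident the present comparison leaves this gap, but unsure whether your lights actually emit.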